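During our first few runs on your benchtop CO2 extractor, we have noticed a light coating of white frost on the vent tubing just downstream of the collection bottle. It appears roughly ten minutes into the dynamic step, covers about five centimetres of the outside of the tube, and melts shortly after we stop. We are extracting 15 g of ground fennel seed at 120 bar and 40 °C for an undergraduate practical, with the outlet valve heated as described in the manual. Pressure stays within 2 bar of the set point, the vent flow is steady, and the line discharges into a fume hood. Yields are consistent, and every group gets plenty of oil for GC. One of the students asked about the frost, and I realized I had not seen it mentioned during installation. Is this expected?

Yes, this is expected, and you don't need to change anything. CO2 cools sharply as it expands from 120 bar to atmospheric pressure. The heater keeps the outlet valve clear, but the gas can still chill the tubing beyond it to below 0 °C. Your steady pressure, steady flow and consistent yields all indicate normal operation.

For your student, the sequence is:

1. The CO2 expands through the valve and cools, because separating its molecules against their mutual attraction takes energy. This is the Joule-Thomson effect.
2. The cold gas gradually chills the bottle and tubing, which explains the ten minute delay.
3. Moisture from the room air freezes on the outside of the tube. This is ordinary water ice, which is why it melts when you stop, whereas dry ice would vanish without leaving liquid.

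You may see a longer patch on humid days or at higher flow rates. You would only need to stop if the vent flow sputtered or fell away, or pressure built up in the bottle, which would suggest a plug inside the line. In that case, shut off the CO2, let the line thaw and depressurise as the manual describes before disconnecting anything.

If students weigh the collection bottle, have them let it reach room temperature and wipe it dry first, so condensation doesn't inflate their yields.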